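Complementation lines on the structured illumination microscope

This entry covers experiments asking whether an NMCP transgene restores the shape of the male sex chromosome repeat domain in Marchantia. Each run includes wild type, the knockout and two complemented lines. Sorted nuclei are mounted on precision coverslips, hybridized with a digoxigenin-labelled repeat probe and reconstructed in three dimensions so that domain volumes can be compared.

1. Start every line at 0.1% formaldehyde (62.5 µL of 16% stock per 10 mL). Stronger fixation, though tempting for super-resolution, can eliminate the knockout's signal while sparing wild type.
2. Also try 0.3% and 1% on all four lines, with time and temperature unchanged, because 0.1% is provisional and wild type cannot predict the others.
3. Adopt one level giving intact nuclei, the usual wild-type pattern and similarly high detection throughout, so that preparation differences do not mimic rescue.
4. Report detection rates, since blank nuclei may be the most altered.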